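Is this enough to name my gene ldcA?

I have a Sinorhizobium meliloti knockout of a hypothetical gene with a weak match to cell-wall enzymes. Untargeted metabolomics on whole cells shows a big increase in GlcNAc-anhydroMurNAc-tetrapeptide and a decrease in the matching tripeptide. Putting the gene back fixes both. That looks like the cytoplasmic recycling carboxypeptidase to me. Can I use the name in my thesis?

Not yet, because a periplasmic L,D-transpeptidase knockout can look just like that. Your two peaks are wall breakdown products. If the wall has fewer tripeptide stems, it sheds less tripeptide and more tetrapeptide, even with perfectly good LdcA inside. Putting the gene back would fix that too.

The cheapest test may be in your untargeted data already. Look for UDP-MurNAc-tetrapeptide, which Mpl makes when recycled peptides go untrimmed. A large rise, with less UDP-MurNAc-pentapeptide, favors your idea.

Next, run muramidase digests of both strains' sacculi. If the knockout has lost 3-3 cross-links and tripeptide stems, think transpeptidase.

Then knock out the muropeptide importer in both strains and compare pellets and spent medium. That usually means ampG, but check which transporter your organism uses. A cytoplasmic enzyme cannot trim fragments that never reach it, so the anhydro-tetrapeptide gap should close.

These signatures have not been widely tested, and multiple transpeptidases could blur them, so confirm with purified protein and localization. Meanwhile, keep the locus tag and describe the shift without naming a reaction or compartment.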